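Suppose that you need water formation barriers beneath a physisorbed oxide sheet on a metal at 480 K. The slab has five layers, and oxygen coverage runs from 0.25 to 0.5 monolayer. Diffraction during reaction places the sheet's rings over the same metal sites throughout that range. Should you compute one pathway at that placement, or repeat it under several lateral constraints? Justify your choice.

Model answer: A weakly bound cover raises the question of where it lies while the chemistry happens. If that is unknown, a calculation substitutes an assumption, and the barriers may reflect it. For bilayer silica on ruthenium, sliding and pinned films can give barriers about 0.7 eV apart, probably because the rings align differently with the transition state. Both cases then have to go into the kinetics.

Here, however, the position has been measured under reaction conditions across the relevant coverages, so there is no unknown registry to bracket.

One pathway is enough. Hold the sheet's x and y at the measured placement, and relax its height, the adsorbates and the upper metal layers. Obtain the barriers from nudged elastic bands in that single series.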